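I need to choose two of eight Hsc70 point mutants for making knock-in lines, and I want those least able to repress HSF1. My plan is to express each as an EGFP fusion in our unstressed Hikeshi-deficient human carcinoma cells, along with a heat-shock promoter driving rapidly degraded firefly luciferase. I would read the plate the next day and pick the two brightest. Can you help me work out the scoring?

Rebuild the panel, including wild type, with the same nuclear localization signal (NLS) on every protein. Hsc70 must reach the nucleus to suppress this reporter, and your cells are missing its import carrier. In resting HeLa knockouts, even wild-type EGFP-Hsc70 increases the light unless it has an NLS, in which case it cuts it sharply. Expect that in your line too.

Luciferase is also an HSP70 client. If the increase comes from stabilizing the enzyme, your brightest wells could hold your most competent chaperones. If it comes from extra HSF1-driven transcription, you would still be ranking something other than nuclear repression.

1. Check the assay with wild type. Titrate its NLS, untargeted and export-tagged forms against a matched vector, keeping reporter and total DNA fixed. Include Hikeshi add-back as an independent rescue, and read after a day.

2. Once NLS wild type gives a graded decrease, run the NLS mutants across the same doses. Use EGFP to verify comparable expression and nuclear accumulation.

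3. At a dose below saturation, calculate each score as (vector signal − mutant signal) divided by (vector signal − NLS wild-type signal). One means normal suppression, and zero means none.

4. Measure HSPA1A and DNAJB1 by qPCR for vector, NLS wild type and the low scorers. Wild type should reduce these transcripts, and a defective repressor should reduce them less.

5. Where RNA and light disagree, coexpress the mutant or vector with a constitutive version of your luciferase. A day later, apply 25 μg/ml cycloheximide for two hours at 37°C. The treated-to-untreated light ratio shows whether that mutant alters how much enzyme activity persists.

Make your knock-ins from the two well-expressed, nuclear mutants that are poorest at lowering both the reporter and the endogenous transcripts.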